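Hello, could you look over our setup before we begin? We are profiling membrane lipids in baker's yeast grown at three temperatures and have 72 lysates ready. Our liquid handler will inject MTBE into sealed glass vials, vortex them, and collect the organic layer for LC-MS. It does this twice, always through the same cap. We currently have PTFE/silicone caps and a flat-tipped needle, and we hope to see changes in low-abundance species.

I would change two parts. First, replace those septa with single-layer PTFE discs. Your needle will break up the existing facing, and swirling MTBE will pull polysiloxanes from the silicone underneath, potentially masking scarce lipids. Expect something like a hundredfold drop in that background. Setups differ, so verify it with blanks that receive every puncture and vortex.

Second, swap the flat tip for a conical side-port needle, which avoids punching out bits of disc. The discs work even without resealing, provided you spike labeled standards first, chill vials to about 4°C, and keep waits short.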